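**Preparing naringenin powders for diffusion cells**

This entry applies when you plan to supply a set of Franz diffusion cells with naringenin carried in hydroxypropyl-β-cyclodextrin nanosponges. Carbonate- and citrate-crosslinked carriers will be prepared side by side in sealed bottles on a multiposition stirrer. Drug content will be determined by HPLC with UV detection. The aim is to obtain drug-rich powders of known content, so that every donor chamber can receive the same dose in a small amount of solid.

Load both carriers from ethanol and keep the filtered solid. For naringenin in these two networks, this gives about ten times the loading of stirring in water and freeze-drying the supernatant, even though water favours cyclodextrin binding.

1. Confirm which polymer you have. Do not substitute the pyromellitic ester network, which becomes sticky and unusable in ethanol and also loads poorly by freeze-drying from water or 50% ethanol.

2. Dissolve 400 mg of naringenin in 40 mL of absolute ethanol in each bottle. Having all the drug in solution may be what helps it enter the network.

3. Add 200 mg of carrier, seal the bottle, and stir for 48 hours in the dark. Sealing prevents evaporation from changing the concentrations.

4. Filter and retain the solid, because the bulk polymer is your product. Handle all bottles alike, since any drug solution left on the cake dries there and adds to its content.

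5. Dry the solid for 72 hours at 25 °C so that solvent does not inflate the weighed mass.

6. Sonicate 20 mg of product in 10 mL of ethyl acetate for one hour, then stir overnight to extract the drug.

7. Clarify the extract, dilute it into a solvent compatible with your column, and quantify naringenin at 288 nm against standards. This measures total drug, including any on the surface.

8. Calculate percentage loading as 100 × drug mass / carrier mass, where carrier mass is sample mass minus drug mass. Expect around 20% for carbonate and around 5% for citrate, so a lower citrate value does not signal a failed batch.

9. Calculate the powder needed as dose × (100 + loading) / loading, because the powder's weight includes both components. Weigh that amount into each donor chamber, using each batch's own measured loading.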